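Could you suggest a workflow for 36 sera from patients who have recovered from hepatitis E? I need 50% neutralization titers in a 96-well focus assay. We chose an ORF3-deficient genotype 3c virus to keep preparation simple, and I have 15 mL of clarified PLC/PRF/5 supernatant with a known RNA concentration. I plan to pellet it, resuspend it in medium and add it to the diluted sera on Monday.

Your mutant came from PLC/PRF/5 cells, which shed quasi-enveloped particles in nearly normal amounts without ORF3. The membrane survives pelleting and hides the capsid, so your convalescent sera could read as negative. Remove it first.

1. Add 1 mL of 10% (w/v) sodium deoxycholate to 9 mL of supernatant and incubate for 2 hours at 37°C. Mock-treat another portion.
2. Centrifuge in a 50 kDa polyethersulfone ultrafiltration unit at about 3,300 × g for 10 minutes, saving the retentate.
3. Process virus-free medium likewise. If it harms your cells, add buffer exchanges.
4. Titrate the treated virus by focus formation, since mutant RNA counts overstate infectivity relative to wild type.
5. Pilot about 100 focus-forming units with fourfold serum dilutions for 1 hour at 37°C, testing known positive and negative sera against both preparations.

Move to patient samples when the positive control gives a clean dose response on treated virus. Report the reciprocal dilution that halves the foci as anti-capsid activity, which does not establish protection against circulating enveloped virus.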